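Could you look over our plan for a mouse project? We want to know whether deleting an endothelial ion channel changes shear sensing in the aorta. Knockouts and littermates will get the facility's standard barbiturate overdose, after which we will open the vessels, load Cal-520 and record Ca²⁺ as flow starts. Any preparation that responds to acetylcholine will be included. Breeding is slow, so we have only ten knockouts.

Settle how the mice will be killed before using any knockouts. In rat carotids, the pentobarbital product Pentoject can nearly eliminate flow-evoked Ca²⁺ signals despite washing, while Euthatal preserves them. Acetylcholine still works, so your inclusion rule would accept silenced vessels, and both genotypes could look equally unresponsive. The evidence is narrow and does not establish this in mouse aorta, so check it directly.

Make CO₂, at your approved fill rate, the default, and confirm death by an approved method that leaves the aorta intact. Establish a repeatable flow response in spare wild-type mice, with no agonist in the perfusate.

If the facility requires its barbiturate, compare that exact product with CO₂ in a few wild types. Accept it only if it preserves the percentage of cells responding to flow. Record its brand, manufacturer, batch and excipients, and repeat the check if the product changes.

In the main experiment, score flow and acetylcholine separately. If only flow fails, examine perfusion and the euthanasia agent before crediting the deletion.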